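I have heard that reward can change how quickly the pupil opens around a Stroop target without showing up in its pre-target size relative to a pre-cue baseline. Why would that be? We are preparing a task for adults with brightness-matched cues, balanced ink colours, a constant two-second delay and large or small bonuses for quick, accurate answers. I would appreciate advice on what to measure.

That does happen in your kind of task, but the reason is unsettled. Dilation rate might follow noradrenergic activity more promptly, though this has not been demonstrated. The advantage could just reflect a closer reference and later samples: size within 50 ms of onset also detects reward when compared with the 500 ms before the target.

You can proceed without knowing the cause. Fit a line from −700 to +300 ms around the target to each person's mean trace for each bonus, and make the paired slope comparison your main test.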